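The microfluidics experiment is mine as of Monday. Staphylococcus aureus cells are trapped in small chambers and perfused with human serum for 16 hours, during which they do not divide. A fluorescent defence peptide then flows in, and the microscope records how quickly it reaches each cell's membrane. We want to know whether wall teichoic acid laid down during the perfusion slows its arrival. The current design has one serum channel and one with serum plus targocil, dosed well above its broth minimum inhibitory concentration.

My difficulty is that identical traces could mean either that extra polymer is irrelevant or that targocil never stopped it forming. Nondividing cells in serum can accumulate teichoic acid despite very high doses of this export inhibitor, and imaging them individually does nothing to change that.

I will add separate channels for two inhibitors of the first enzyme, TarO: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. These can prevent the rise, though the support is slim enough that I must verify it in my strain. I want them to agree, because tunicamycin can also hit peptidoglycan.

The chambers hold too little material, so I will perfuse larger ones in parallel with the same serum batch. After checking viability, I will extract equal cell numbers, including an exponential broth reference, and measure polymer on native alcian blue gels and D-alanine enzymatically. For both, (inhibitor − broth)/(serum − broth) should be near zero. Any treatment that misses gets a new dose or drug before I interpret its traces. I will check peptidoglycan too before crediting teichoic acid.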